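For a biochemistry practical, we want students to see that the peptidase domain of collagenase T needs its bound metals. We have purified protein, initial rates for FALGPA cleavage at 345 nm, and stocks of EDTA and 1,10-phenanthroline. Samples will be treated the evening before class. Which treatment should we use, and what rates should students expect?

Measured rate sums surviving activity, S, and reloaded activity, R, so rescue equals (S + R)/S. Overnight chelation leaves S substantial, limiting rescue to a few-fold. R depends on the chelator: after EDTA, zinc plus calcium restores this domain, whereas after phenanthroline, R stays near zero even with both.

Therefore, incubate overnight in 10 mM EDTA at 4 °C beside a mock. Desalt, then give each nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both. Divide rates by that of the mock given both. Results differ between laboratories, so rehearse with both chelators before class.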